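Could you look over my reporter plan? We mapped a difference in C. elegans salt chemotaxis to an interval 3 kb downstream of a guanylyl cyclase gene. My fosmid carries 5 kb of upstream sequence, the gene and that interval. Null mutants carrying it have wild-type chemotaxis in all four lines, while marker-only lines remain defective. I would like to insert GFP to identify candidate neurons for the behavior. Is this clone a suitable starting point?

Yes, use that fosmid. A variant outside a gene can signal distant regulation, and because mapping misses elements shared between strains, a clone covering the interval may still lack essential DNA. That would be the reason to start with overlapping fosmids reaching far along both flanks. However, your clone already restores the very behavior you are studying, so it carries enough. Insert GFP, inject at about 10 ng/µL with a marker, and confirm in at least three independent lines that the tagged version still rescues chemotaxis. Then identify the fluorescent neurons.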